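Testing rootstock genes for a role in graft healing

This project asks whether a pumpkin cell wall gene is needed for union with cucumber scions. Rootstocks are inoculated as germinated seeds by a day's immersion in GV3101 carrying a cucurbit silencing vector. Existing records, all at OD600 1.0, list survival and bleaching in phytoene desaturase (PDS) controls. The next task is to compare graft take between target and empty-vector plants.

Raise fresh rootstocks starting from OD600 0.4, and settle the density before grafting. Day-long exposure at 1.0 can leave most plants unsilenced, making an important gene appear dispensable.

1. Culture the strains with antibiotics for about 24 hours at 28°C, to maintain the plasmids.
2. Resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, which promotes DNA transfer.
3. Dilute using stock volume = final volume × desired OD600 ÷ stock OD600. Bracket 0.4 with replicate batches at 0.2, 0.6, 0.8 and 1.0, because pumpkin's optimum is not established.
4. Immerse germinated seeds for one day and sow. Omit vacuum, wounding and additives such as surfactant, since immersion can suffice.
5. Score PDS true leaves against density-matched empty-vector plants, because heavy inoculation can mimic bleaching.
6. Select the density with the most usable silenced plants per seed treated, which accounts for deaths.
7. Verify target knockdown in hypocotyls by RT-qPCR at grafting age, since bleaching counts cannot establish it. Then compare graft take.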